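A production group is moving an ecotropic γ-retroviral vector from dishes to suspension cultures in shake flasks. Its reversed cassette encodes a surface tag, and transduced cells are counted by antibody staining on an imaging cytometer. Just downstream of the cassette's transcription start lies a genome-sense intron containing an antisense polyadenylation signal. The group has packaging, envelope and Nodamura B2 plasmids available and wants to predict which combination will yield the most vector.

Opposing transcripts pair, and the resulting double-stranded RNA reduces output. Write titer as T = M × f, where M is unimpeded yield and f is the fraction retained. B2 raises f to g but retains only a fraction c through its own cost, so it helps only if c × g > f.

Early termination already brings f near one, whatever the vessel. The titer ratio, c × g ÷ f, then approaches c, which means a loss. Therefore omit B2. Its cost is thinly documented and mechanistically unproven, so estimate it from three DNA-balanced flask pairs.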